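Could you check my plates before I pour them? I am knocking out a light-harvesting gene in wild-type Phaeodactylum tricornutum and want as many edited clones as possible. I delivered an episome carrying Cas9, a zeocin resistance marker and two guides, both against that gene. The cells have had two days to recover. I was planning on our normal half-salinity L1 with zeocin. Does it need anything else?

A rushed answer would borrow adenine from other diatom editing recipes and risk harming your transformants. Adding 5 µg/ml improves recovery when you select knockouts of the salvage gene APT on 10 µM 2-fluoroadenine. Your guides target only a light-harvesting gene, and you are selecting with zeocin. Your cells therefore keep APT and never meet 2-fluoroadenine, so the reason for the supplement is absent. Pour your normal plates, check that untransformed cells fail to grow on them, and restreak and genotype the colonies as you ordinarily would.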